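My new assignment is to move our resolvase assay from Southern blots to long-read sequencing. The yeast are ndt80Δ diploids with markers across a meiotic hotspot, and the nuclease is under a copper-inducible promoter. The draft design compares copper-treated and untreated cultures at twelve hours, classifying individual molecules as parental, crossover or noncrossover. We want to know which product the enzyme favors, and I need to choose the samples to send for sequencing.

I should stop new breaks once junctions have accumulated, and add copper only after background products have levelled off. Changing the instrument leaves the biology untouched. These arrested cells continue to initiate recombination, and the nuclease probably cuts early intermediates that yield noncrossovers in the untreated flask. Subtracting that flask could erase most of the enzyme's apparent noncrossover output, however deeply I sequence.

I need REC104-FRB in an anchor-away background. At 80–85% full synapsis, I will add 1 µg/mL rapamycin, then allow roughly an hour before induction. A pilot blot should confirm that breaks fade and junctions persist, which also checks for trouble from a leaky copper promoter.

Each replicate needs three libraries, all from rapamycin-treated cells: one at induction, one at twelve hours with copper, and one at twelve hours without it. The first and third must agree. If they do, I will divide the increase in crossover read fraction after copper by the increase in noncrossover read fraction, allowing for how well the markers detect each class. One locus will support only a broad verdict on bias.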